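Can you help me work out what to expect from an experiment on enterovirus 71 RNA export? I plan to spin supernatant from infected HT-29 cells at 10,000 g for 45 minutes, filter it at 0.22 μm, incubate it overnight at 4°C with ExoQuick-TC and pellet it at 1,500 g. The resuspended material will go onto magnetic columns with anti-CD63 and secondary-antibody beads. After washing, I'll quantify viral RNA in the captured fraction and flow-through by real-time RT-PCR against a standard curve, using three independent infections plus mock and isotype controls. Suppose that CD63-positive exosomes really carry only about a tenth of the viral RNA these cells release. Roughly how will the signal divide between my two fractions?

Let's start with 100 copies of released viral RNA, ten in CD63-positive exosomes and ninety elsewhere, mostly in virions. The virions are about 30 nm across, so they pass the clearing spin and filter. ExoQuick is a polymer precipitant, and such reagents bring down enteroviruses as well as vesicles, so we expect plenty of both on the column.

Our first question is whether precipitation losses cancel, since the flow-through contains only what was pelleted. They need not cancel exactly. If we recover exosomes twice as efficiently as everything else, our split becomes 10 to 45, or 18% captured. For the fractions to draw level, we would need a ninefold preference, which seems unlikely after overnight precipitation. Incomplete bead capture pushes the other way: with equal precipitation, catching half the exosomes gives us 5%.

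Next, could virions ride along on the beads and be counted as cargo? If 1% of them stick, our ten copies become about eleven. Doubling the signal would take about 11% sticking through the washes, and general stickiness on that scale would show in the isotype control. That control would miss virions attached to exosomes themselves, but nearly half the remaining RNA would have to travel that way to erase the flow-through's lead.

Finally, the shared standard curve does not correct for differences in volume or extraction between beads and flow-through. We should compare total copies per fraction, count the washes as unbound, and add an extraction spike to each.

So we expect roughly a tenth of the recovered signal in the captured fraction and nine tenths in the flow-through, with roughly 5 to 20% captured being unsurprising. That is about three cycles' difference for equal proportions of each fraction. Before quoting it as a share of all released RNA, we should also assay the starting medium and the discarded ExoQuick supernatant.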